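# Detecting the phosphonate analog of phosphoserine on Phos-tag gels

Phos-tag SDS-PAGE can measure incorporation of the non-hydrolyzable phosphoserine analog in which CH2 replaces the bridging oxygen. The phosphonate's higher second pKa suggests weaker binding, a band between the serine and phosphoserine forms, and a need for long runs. Instead, on 8% Wako Phos-tag gels, superfolder GFP with the analog at position 150 runs far more slowly than both forms. It separates clearly while those two still co-migrate, whether it is made in E. coli or HEK293 cells. Runs long enough to separate phosphoserine from serine can make the analog band diffuse, though this is less certain.

The shift comes from interaction with the Phos-tag gel, and it disappears on ordinary SDS-PAGE. Chelation of the phosphonate is a likely but unproven explanation. Why the analog is slowed more than phosphoserine is unknown.

A short run that leaves serine and phosphoserine together works for quantifying incorporation. Start from the manufacturer's standard setting of 25 mA for 100–120 minutes, but judge the run length by serine, phosphoserine and analog standards made in E. coli. Score the upper band that matches the analog standard, calculate the incorporated fraction as upper / (upper + lower), and confirm the residue by tandem mass spectrometry.

Expect a lower band to remain. In HEK293 cells lacking PSAT and expressing PSPH and the engineered translation machinery, the upper fraction rises with dose to roughly half at 25 mM analog. The lower band from these cells carries glutamine at the amber codon, even though it runs with the serine and phosphoserine standards. When you need to distinguish phosphoserine from serine, a longer run is still right.

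MEK1 with the analog at position 218 also shifts, running above unactivated MEK1, but its position relative to the matching phosphoserine form isn't established. The large gap in GFP could be particular to position 150. Don't assume the same order for other sites, proteins, gel formulations or phosphonate analogs.

For a new protein, run its three standards on two identical gels, stopping one early and running the other until phosphoserine separates from serine. This shows where the analog runs and whether its band spreads.

When the analog runs well above both forms and incorporation is what you need to measure, keep the run short, let serine and phosphoserine co-migrate, and score the high band.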